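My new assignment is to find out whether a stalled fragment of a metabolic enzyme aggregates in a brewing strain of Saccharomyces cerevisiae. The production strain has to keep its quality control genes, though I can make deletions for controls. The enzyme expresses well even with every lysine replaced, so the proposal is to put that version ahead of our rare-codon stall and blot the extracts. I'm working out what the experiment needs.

A quick blot showing only tails could have me wrongly reporting that stalled chains don't aggregate in this strain. Lysine-free GFP stalled at rare arginine codons looks just like that in plain extracts, yet reveals aggregates after proteasome inhibition with immunoprecipitation. My enzyme is an open case, and good expression is no guarantee.

Alongside it I'll build the complete design that gives an aggregate-like smear, admittedly on limited gel evidence. That means triple N-terminal HA, lysine-free Protein A ZZ and junctions, then a hammerhead ribozyme and in-frame GFP with no stop between. Nobody knows which feature matters, so success there won't validate my enzyme.

I'll clear at 1,000 g for five minutes, boil in SDS and blot to the wells. Both designs get lysine-containing and stop-before-stall controls, with and without RQC2. An ordinary reporter in ltn1Δ cells will check my technique.

I'll rely on either construct only if it gives an Rqc2-dependent smear near the wells. If the enzyme gives tails alone, I'll report its aggregation as undetected under these conditions.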